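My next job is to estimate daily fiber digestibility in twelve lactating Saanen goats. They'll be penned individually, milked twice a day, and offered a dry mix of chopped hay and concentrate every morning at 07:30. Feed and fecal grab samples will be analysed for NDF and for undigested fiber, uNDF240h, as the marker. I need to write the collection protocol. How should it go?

I'll be inferring twenty-four hours of digestion from a few handfuls, in animals whose day is organised around one feed delivery. Anything driven by a repeating event may itself repeat. If I always turn up at the same stage, adding animals just confirms what that stage looks like.

Dairy cows on a dry mixed ration fed each morning show this in fecal uNDF240h, probably because digesta moves unevenly with meals and rumination. Their marker levels and calculated fiber digestibility tend to be lowest 0–4 hours after feeding and close to highest at 12. If goats behave similarly, collecting during morning chores would make this diet look less digestible than it is. That's only a suspicion. Goats have their own eating habits and passage rates, so I can't assume either the hours or the size of the swing.

I'll measure the curve first, sampling four goats every three hours for three days and analysing the time points separately. I'll also make a composite for each goat from equal dry weights. The shortcuts to try are those that should approximate the daily mean in cows: one sample at 8 hours, here 15:30, or the average of 12 and 24 hours, here 19:30 and the next delivery. I'll add 15:30 and 19:30 to the pilot wherever its grid misses them. A usable shortcut should fall close to the composites, on either side. If its differences keep the same sign, I'll choose another hour from the goats' own curve.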